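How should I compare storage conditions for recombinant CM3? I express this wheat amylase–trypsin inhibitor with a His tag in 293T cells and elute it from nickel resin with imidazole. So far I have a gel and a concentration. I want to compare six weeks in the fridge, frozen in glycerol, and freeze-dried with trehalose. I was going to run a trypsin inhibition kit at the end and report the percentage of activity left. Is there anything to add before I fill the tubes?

**Best answer:** A quick trypsin result could have you declaring all three conditions ruinous when the protein never inhibited trypsin to begin with. Swapping to α-amylase is no safer. CM3 from 293T cells can lack both activities when fresh, and the same goes for Pichia-expressed 0.19, CM1 and CM3.

Use α-glucosidase, which CM3 from your host can inhibit. That rests on a single report, so prove it on fresh protein before you store anything.

First, exchange out your imidazole. Later, remove or match the glycerol and trehalose, plus any Tris, because additives can affect glucosidases and masquerade as storage effects. Then try this conventional setup.

1. Make up yeast α-glucosidase at roughly 0.1 U/mL in 100 mM phosphate, pH 6.8, and tune the amount until the traces are straight.
2. Give 50 µL of enzyme 10–15 minutes at 37 °C with 50 µL of serially diluted CM3.
3. Start the reaction with 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and track 405 nm for 20 minutes. Substrate much above Km can hide competitive inhibition.
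4. Take off the no-enzyme slope, then work out I = 1 − (CM3 rate / matched-buffer rate).
5. Fill your tubes only once fresh CM3 gives a dose response, acarbose inhibits, and a mock purification does nothing. Let that run set your dilutions.
6. At six weeks, report 100 × IC50(fresh) / IC50(stored). If you cannot reach half inhibition, choose one dose where the response is roughly proportional and report 100 × I(stored) / I(fresh).

If the fresh curve is flat, try α-glucosidase from another source before blaming your prep. A blank trypsin or amylase result does not prove misfolding either, so use circular dichroism if the fold worries you.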